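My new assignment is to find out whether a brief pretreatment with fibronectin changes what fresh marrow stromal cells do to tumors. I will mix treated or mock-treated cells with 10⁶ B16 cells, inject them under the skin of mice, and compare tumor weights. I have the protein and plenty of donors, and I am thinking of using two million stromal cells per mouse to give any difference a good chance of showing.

I need a baseline that suppresses, and two million could erase it. Untreated fresh stroma curbs B16 at one cell per ten tumor cells, weakly at parity, and gives control-like growth at two to one. I could therefore miss fibronectin abolishing suppression. Since labs' results disagree, I'll first check mock-treated cells at 10⁵ and 2 × 10⁶ against tumor alone, always with 10⁶ B16. A high-dose null calls for less stroma. If the low dose gives the smallest tumors after two weeks, I'll run the fibronectin comparison there.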